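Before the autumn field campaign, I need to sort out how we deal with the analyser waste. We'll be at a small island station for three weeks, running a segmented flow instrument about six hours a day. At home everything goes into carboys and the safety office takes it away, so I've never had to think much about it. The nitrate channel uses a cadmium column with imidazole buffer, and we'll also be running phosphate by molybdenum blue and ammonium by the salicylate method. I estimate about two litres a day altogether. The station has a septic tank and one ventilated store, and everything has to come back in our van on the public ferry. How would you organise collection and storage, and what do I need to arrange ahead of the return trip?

Collect the three channels separately and bring everything home, including first rinses, with nothing going into the septic tank. Contact your safety office and the ferry operator now, because permission to carry the waste is the likeliest holdup.

1. Allow for about 60 L, since your estimate gives 42 L before rinses and reruns. Six 10 L UN-approved HDPE jerricans and two spares should do, but measure each channel's output first and fill only to about 80%.
2. Give each channel its own labelled drain line. The nitrate waste contains cadmium and imidazole, the phosphate waste is acidic and usually contains antimony, and the ammonium waste is alkaline with nitroprusside and a chlorine source. Acidifying that last stream can release chlorine and potentially hydrogen cyanide, so check that the instrument doesn't merge the drains.
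3. Keep closed cans in the ventilated store, out of sunlight, with acid and alkaline waste in separate trays that each hold 110% of the largest can. Ask about approved vented caps for the ammonium waste, and log volumes daily.
4. Take prepacked cadmium columns to avoid handling granules. Keep spent ones wet and sealed, and bag contaminated gloves and wipes as hazardous waste.
5. Six to eight weeks ahead, send the safety office your recipes, volumes and safety data sheets. Have their dangerous goods adviser classify each stream and confirm labels, waste carrier requirements, driver training and insurance.
6. Get the ferry's written acceptance for both directions, including unused reagents. Road exemptions don't necessarily apply at sea, and you may need a declaration or a freight sailing. If they refuse, book a licensed contractor and agree interim storage with the station.
7. For the return, strap the cans upright in separate trays outside the passenger compartment, with paperwork, eyewash and a spill kit within reach.

Book the handover at home too, so a late ferry doesn't leave the waste in the van all weekend.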